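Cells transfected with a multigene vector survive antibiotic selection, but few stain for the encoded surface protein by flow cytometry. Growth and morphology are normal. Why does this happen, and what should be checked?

Most often, selection has enriched cells that express the resistance gene without the surface protein. When the genes have separate promoters, random integration can disrupt one cassette, or its promoter can be silenced. Even with linked genes, enough expression for resistance may be too little for staining.

The quickest check is to stain cells 48 hours after a fresh transfection, alongside the selected pool and a known positive. Good transient staining points to silencing or cassette loss. Sort the positive cells, or rebuild with an EF1α or CAG promoter and the resistance gene downstream of the surface protein, linked by IRES or 2A. Transposon delivery helps keep large cassettes intact. Also confirm that the antibiotic kills all untransfected cells, and repeat the kill curve if it does not.

Poor transient staining points to detection or construct design. Trypsin can destroy epitopes, so try EDTA detachment, and change the antibody if the positive control fails. Then compare intact and permeabilized cells. Protein found only inside suggests a trafficking problem, such as a faulty signal peptide, an interfering 2A remnant or a missing partner subunit. If there is none anywhere, sequence the whole plasmid and move the gene to the first position, or express it from its own vector. Also try the first position if it encodes a type II membrane protein (cytosolic N-terminus) that follows a secreted protein and 2A, since that order may prevent surface display even when secretion looks normal.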